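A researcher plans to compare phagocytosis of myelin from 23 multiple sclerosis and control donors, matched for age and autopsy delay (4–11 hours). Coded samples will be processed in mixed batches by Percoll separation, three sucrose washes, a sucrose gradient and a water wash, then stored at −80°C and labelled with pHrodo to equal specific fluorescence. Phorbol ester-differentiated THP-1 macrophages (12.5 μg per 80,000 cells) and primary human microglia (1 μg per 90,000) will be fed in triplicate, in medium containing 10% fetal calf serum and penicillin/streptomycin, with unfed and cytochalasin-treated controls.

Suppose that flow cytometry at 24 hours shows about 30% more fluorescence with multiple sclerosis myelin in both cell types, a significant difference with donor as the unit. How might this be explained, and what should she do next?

My first thought is whether something travelling with the myelin could stimulate the cells. Autopsy tissue isn't sterile, endotoxin can stick to membranes, and antibiotics won't remove it, while serum helps cells respond to it. But to produce this result, contamination would have to be consistently greater in the multiple sclerosis samples. With matched autopsy delays, coded samples and mixed batches, reagent contamination should affect both groups, and sporadic contamination should mainly add scatter between donors. I see little reason for it to track diagnosis strongly enough to give 30%.

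Next I ask whether more fluorescence means more uptake. Equal specific fluorescence deals with brighter labelling, and the unfed and cytochalasin controls cover background and surface-bound material. At 24 hours, pHrodo also reflects acidification and digestion, so slower clearance could contribute. However, the same cells receive both kinds of myelin, and they would need to handle them substantially differently after ingestion to explain the whole gap. Greater uptake is the simpler reading, and agreement with primary microglia argues against a quirk of phorbol-treated THP-1 cells.

I would conclude that myelin from multiple sclerosis donors is probably taken up more readily because of a property of the myelin itself. Candidates include oxidised or otherwise altered lipids, modified proteins such as citrullinated myelin basic protein, a tendency to fragment differently, or antibody and complement that survived purification. The result would not tell me whether that change precedes the disease or follows from it.

Next, I would have her run an early time course with imaging and a pulse-chase to separate ingestion from clearance. She should then compare particle size, lipid and protein composition, and bound opsonins with each donor's uptake. Blocking scavenger receptors, MerTK, complement receptor 3 or Fc receptors, guided by those findings, would test which route carries the extra uptake.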